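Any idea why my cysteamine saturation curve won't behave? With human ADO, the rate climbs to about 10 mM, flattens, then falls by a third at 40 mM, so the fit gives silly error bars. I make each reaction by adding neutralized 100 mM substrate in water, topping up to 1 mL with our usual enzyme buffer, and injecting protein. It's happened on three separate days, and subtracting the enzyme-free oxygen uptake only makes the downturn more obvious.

My first suspect is buffer dilution. At 40 mM, your substrate stock makes up 40% of the reaction, compared with 10% at 10 mM. Buffer, salt and any glycerol therefore vary along the curve, and the pH may move too. Check whether your buffer is rich in glycerol, which activates mouse ADO, apparently by favoring productive cysteamine binding. If human ADO responds similarly, diluting it would lower the rate, though a buffer with 10% or less wouldn't explain your drop.

1. Fix the composition first. Use a constant volume of 5× buffer, add any glycerol separately to a fixed final concentration, and make up the difference with water. Prepare cysteamine fresh, adjust it to the assay pH, and measure the pH of complete 10 and 40 mM mixtures. For a quick test, run 10 mM substrate with 300 µL of the buffer replaced by water. A similar drop implicates dilution, and restoring just the glycerol will show whether it is responsible.

2. Ionic strength is next, since cysteamine hydrochloride and its neutralization add salt. Try 10 mM substrate with an extra 30 mM NaCl. If that inhibits, balance salt across the series.

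3. Oxygen may be running down before you inject enzyme, because thiol autoxidation increases with concentration. ADO is not oxygen-saturated in air, so blank subtraction won't correct this. Check starting oxygen in your existing traces, and shorten the preincubation if it falls.

If the downturn survives those checks, treat it as substrate inhibition and fit v = Vmax[S]/(KM + [S] + [S]²/Ki), with extra points below 5 mM and between 15 and 60 mM. Measuring hypotaurine at 10 and 40 mM will confirm that product formation really falls.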